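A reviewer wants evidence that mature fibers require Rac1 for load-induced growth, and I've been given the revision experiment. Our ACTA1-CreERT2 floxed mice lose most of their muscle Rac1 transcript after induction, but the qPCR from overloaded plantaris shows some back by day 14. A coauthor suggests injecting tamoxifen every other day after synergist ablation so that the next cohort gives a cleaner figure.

That cleaner figure could cost us fiber specificity. Once satellite cells wake, their differentiating daughters apparently become Cre targets too, likely before fusing, so poor growth might be their doing. Returning transcript may simply come from new nuclei or infiltrating cells.

I'll complete five daily injections a fortnight before ablation, stop there, and demonstrate knockout in unoperated muscle. I'll quantify fiber re-expression by in situ hybridization, treating unchanged growth as unresolved if re-expression is substantial. Not every lab sees progenitor recombination, so I'll assay sorted myogenic cells, including differentiating ones, on day 4.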